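When does a negative result only mean "not yet"? An enzyme injected into the fluid spaces of a mouse brain stays mostly around vessels for a day, possibly because it crosses tissue slowly. Staining the next morning suggests failed delivery, although hippocampal neurons stain by two days.

Similarly, prion-infected brain slices from ordinary mice take months to lose neurons. An endpoint adapted from faster, engineered tissue finds no damage. Both schedules come from something quicker than the thing being tested.

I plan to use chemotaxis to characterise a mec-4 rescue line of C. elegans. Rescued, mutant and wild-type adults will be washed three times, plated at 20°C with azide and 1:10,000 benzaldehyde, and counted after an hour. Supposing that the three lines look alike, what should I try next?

My hour is borrowed from wild type, so a late starter could look less capable than it is. Washed mec-4 worms clump for about 15 minutes, which could conceal a stronger response and leave nothing apparent to rescue. That bias is inferred, not measured. Unlike the brain experiments, mine can't be mended just by finishing later, because the odorant evaporates and spreads meanwhile. Nor will ignoring worms at the origin help.

I'll give all three lines 15 minutes on bare agar, check that they have separated, and only then spot odorant and solvent. Azide follows 5 minutes later. After a fixed period exceeding 2 hours, I'll calculate the index from worms trapped at the two spots alone.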